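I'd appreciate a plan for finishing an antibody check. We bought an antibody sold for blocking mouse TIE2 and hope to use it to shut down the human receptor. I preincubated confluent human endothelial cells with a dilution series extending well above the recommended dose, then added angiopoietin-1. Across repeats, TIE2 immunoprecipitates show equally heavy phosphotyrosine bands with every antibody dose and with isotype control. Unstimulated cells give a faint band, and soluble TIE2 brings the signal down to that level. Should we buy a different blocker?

Quantify the blots you have and, if the numbers match their appearance, replace the antibody.

An unchanged TIE2 blot deserves suspicion when you are looking for weak activation and the lanes sit near baseline. A poorly clustered angiopoietin can phosphorylate a small amount of receptor at cell borders that barely registers after lysis. Detecting it takes microscopy of the phospho-to-total ratio at those borders.

Your antibody lanes sit at the fully stimulated level. You want to remove a large signal that the blot already sees, and soluble TIE2 shows that its removal would be visible. No small hidden pool could turn those heavy bands into a successful blockade.

1. Measure phosphotyrosine and total TIE2 within the linear exposure range, and take their background-corrected ratio.
2. Calculate percent inhibition as 100 × (isotype − antibody)/(isotype − unstimulated), using those ratios.
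3. Plot inhibition against dose for each independent experiment.

If the curves stay around zero, record that this lot did not usefully block human TIE2 under your conditions, and order one validated for the human receptor.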